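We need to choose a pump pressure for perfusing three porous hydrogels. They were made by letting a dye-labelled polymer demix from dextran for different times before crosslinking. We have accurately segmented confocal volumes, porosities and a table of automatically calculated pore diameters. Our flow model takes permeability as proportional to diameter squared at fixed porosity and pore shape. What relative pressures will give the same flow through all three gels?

These images arise as dark domains grow and merge, sometimes engulfing droplets of labelled polymer. Segmentation correctly calls those droplets matrix, and a distance transform then measures to the nearest matrix of any kind.

Consider a spherical pore of diameter D with a central droplet of diameter d. An inscribed sphere must fit between radii d/2 and D/2, so its diameter is

D_app = (D − d)/2.

As d approaches zero, D_app approaches D/2. Required pressure varies as 1/D², giving

P_app/P = 4D²/(D − d)².

Tiny central droplets can therefore inflate the calculated pressure about fourfold, possibly in just one gel. Off-centre droplets matter less.

Recovering D requires removing the droplet altogether. Inspect each volume, label matrix components in 3D, and convert fully surrounded islands to pore space in a duplicate mask. Working slice by slice would erase real struts. Recompute diameters and pressures, taking porosity from the untouched mask. Record the island volume too, since large fixed droplets can obstruct flow.

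This argument is geometric and needs validation, so compare corrected diameters with manual wall-to-wall measurements before setting the pump.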